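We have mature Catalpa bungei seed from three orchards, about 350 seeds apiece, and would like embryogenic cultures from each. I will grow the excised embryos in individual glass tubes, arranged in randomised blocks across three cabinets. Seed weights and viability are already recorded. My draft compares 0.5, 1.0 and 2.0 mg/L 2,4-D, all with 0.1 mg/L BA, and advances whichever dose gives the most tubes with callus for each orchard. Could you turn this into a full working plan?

Keep the tubes and blocks, but replace the treatments. On 2,4-D with so little cytokinin, these embryos are likely to form brown callus that dies at subculture, and your score would reward it. Aim for compact green callus, which can become embryogenic after further transfers.

1. Make full-strength MS with 0.2 mg/L NAA, 3% sucrose and 0.3% Phytagel at pH 5.6–5.8. Use 1.0, 1.5 and 2.0 mg/L BA as the treatments.

2. In each cabinet, allot about 27 tubes to every combination of orchard and dose. Start the embryos whole, in darkness at 25°C.

3. When the cotyledons, hypocotyl and plumule emerge, separate them onto the same medium, keeping track of their parent embryo. Subculture every three weeks.

4. Tally green, yellow and brown callus separately at 20 days. A good medium should give green callus on upwards of half the explants. Where doses are close, choose the one with less browning, which will probably be 1.5 mg/L.

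5. Put the compact green callus on DKW containing 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, with 16-hour days at about 50 µmol/m²/s. Expect nearly half to become yellow-green. Do not cut the NAA to a trace, as far fewer will respond.

6. Transfer the yellow-green tissue to 1.5-strength MS containing 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Ordinary MS also serves, but staying on DKW is unlikely to work. Hold BA at this dose, and look for embryogenic tissue on roughly one piece in six after 20 days.

7. Multiply the three stage fractions for each orchard. Plan on around one embryogenic callus per 25 explants, before any division of callus.

This guidance rests on a single genotype, so verify embryo production for every orchard. It is also unclear whether 2,4-D itself or the shortage of cytokinin causes the browning. Healthy yellow callus may still be useful, so label any you get and follow it separately.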